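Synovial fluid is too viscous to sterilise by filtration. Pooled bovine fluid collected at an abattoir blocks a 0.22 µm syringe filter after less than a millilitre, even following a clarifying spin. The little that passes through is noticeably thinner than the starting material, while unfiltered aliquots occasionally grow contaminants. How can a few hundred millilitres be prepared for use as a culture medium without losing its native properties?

I would collect it aseptically and screen it rather than sterilise it. The filter is retaining the large hyaluronan and associated proteins you want, and occasional contamination suggests that much of your fluid starts clean.

1. Request intact joints soon after slaughter. Skin them, disinfect with 70% ethanol, and aspirate with a fresh 16 to 18 gauge needle and syringe for each. Collect about 50% extra, rejecting bloody or cloudy fluid.
2. Keep each joint's fluid separate and chilled, so one cannot spoil the batch.
3. Spin at 3,000 g for 20 minutes at 4 °C, sample the supernatant, and freeze the rest.
4. Culture on blood agar and in aerobic and anaerobic enrichment broths for 7 to 14 days.
5. Pool the negatives, retest, and store single-use aliquots at −80 °C. Include uninoculated controls in every experiment, since screening cannot guarantee sterility.

To rescue your existing pool, try gamma irradiation on dry ice. It fragments hyaluronan even in frozen fluid, so first compare viscosity, bacterial growth and clumping in treated and untreated portions.

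Hyaluronidase makes filtration practical, but only suits experiments where viscosity is irrelevant. Avoid heat, which denatures proteins, and antibiotics, which would carry into your cultures.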